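A process with capacity to spare can lose much of it and give the same output. I've met this twice in my reading. Yeast have so much Pex7, a carrier that takes proteins into peroxisomes, that a transport mutant can deliver its cargo normally. The defect appears when the carrier is cut about tenfold.

Likewise, in prostate cancer cells on an androgen receptor blocker, knocking down the receptor delays the RNA and protein clusters that form under stress. Harsh stress hides the delay, probably by making the receptor's help unnecessary.

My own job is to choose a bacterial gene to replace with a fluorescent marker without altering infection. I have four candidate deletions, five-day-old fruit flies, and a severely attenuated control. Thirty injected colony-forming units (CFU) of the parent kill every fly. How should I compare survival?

My inoculum could be the surplus carrier, or the harsh stress. A mildly impaired strain probably still overwhelms the fly, so I could adopt a damaging site as neutral. The control would only prove that I can see large defects.

A mutant can match its parent at 30 CFU yet be attenuated at 10, so I must test just below full lethality. I'll dilute the parent in threefold steps until 90–95% of flies die, then compare all strains there and threefold higher. I'll plate the inocula, follow over 50 flies per group for four days, and keep only sites that match concurrent parent infections at both doses.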